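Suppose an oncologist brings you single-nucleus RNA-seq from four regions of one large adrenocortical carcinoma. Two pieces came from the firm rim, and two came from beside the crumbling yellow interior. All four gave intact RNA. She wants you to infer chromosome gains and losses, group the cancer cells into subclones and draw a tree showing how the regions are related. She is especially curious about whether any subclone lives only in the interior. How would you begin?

A nuclear profile can carry plenty of mitochondrial RNA because its cell was dying in the patient. That crumbling interior suggests just such death. Apply the habitual 5% mitochondrial filter and you may lose most of the interior nuclei, along with the very branch she hopes to find.

So settle who belongs in the tree before you draw it. Deal with ambient RNA, doublets and low counts, then admit everything up to about 50% mitochondrial counts. Note, region by region, how many nuclei stricter limits would remove. Normalize with SCTransform, regressing out the percentage, and cluster. If an interior piece seems short of cancer cells, search the high-mitochondrial cluster first. Split it, identify its lineages and infer its copy number.

Now ask for cleaved caspase-3 staining on adjacent tissue. A section never went through nuclear isolation, so you cannot blame that step for death seen there. Carry the supported populations forward and leave out featureless, gene-poor clusters.

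Fifty percent is only a lightly tested starting point. Build the tree again without those nuclei, and tell her which branches depend on them.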